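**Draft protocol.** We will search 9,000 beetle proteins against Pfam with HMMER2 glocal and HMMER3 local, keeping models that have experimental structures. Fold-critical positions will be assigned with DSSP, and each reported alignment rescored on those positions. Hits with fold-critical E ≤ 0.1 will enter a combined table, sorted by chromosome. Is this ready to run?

**Comments.** Unreliable secondary-structure prediction would be the usual objection, but your assignments come from solved structures.

My concern is that two differently selected lists face one acceptance rule. When a search reports only candidates that already score well, even its mistakes tend to do well on a related score. HMMER3 reports prefiltered fragments, whereas glocal HMMER2 also reports many poor full-length alignments. Probably partly for this reason, expect about four fifths of HMMER3's reported wrong-superfamily hits to pass 0.1, against half of HMMER2's. Your table would present unequal evidence as equal.

Each program needs its own measured cutoff, with HMMER3's roughly 100 to 1,000 times stricter. Before running:

1. Map known structural superfamilies to all their models, and search their sequences with both programs.
2. Rescore, treating hits to other models as negatives.
3. Find each cutoff passing 1% of reported negatives, expecting about 1e-6 for HMMER2 and 1e-9 for HMMER3.
4. Check errors and sensitivity on held-out superfamilies, then replace 0.1 with your two values.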